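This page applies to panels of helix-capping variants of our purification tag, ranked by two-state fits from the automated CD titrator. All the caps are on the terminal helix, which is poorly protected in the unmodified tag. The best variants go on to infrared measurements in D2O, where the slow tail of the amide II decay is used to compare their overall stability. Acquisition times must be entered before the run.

1. Plan for nearly unchanged core exchange, treating exp(ΔΔG/RT) as a likely ceiling. Capping a labile helix can shift CD curves without much affecting core opening.
2. Measure every sample densely from a quarter of the parent's slow half-life to three half-lives, because stretched schedules can miss the decay.
3. Record the first minutes too, since the capped helix may change most.
4. Judge global stability from the slowest phase alone, because faster phases include local opening.
5. Keep some late readings, since this guidance has limited support and large gains remain possible.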